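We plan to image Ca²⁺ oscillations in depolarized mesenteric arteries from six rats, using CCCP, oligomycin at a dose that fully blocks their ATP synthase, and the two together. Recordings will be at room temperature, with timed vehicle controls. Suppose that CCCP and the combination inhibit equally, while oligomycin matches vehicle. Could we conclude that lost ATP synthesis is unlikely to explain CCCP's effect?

You are letting one drug stand for one process, which goes wrong when its effect includes a neighbour's contribution. Excess Smad6 exaggerates BMP signalling's role in sea urchin embryos because it also suppresses Nodal targets, probably through related machinery. Oligomycin, similarly, can mimic CCCP by raising reactive oxygen species (ROS). That finding varies among labs, so whenever both drugs inhibit, check ROS and try each with a mitochondrial antioxidant.

In your scenario, though, oligomycin produces no inhibition to misassign. The oscillations carry on without the synthase. Your combination also covers the possibility that CCCP drains ATP by running that enzyme backwards.

So yes, draw the usual conclusion, with no further controls. Report all four groups, and say that CCCP probably acts through mitochondrial depolarization.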